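# Scoring slow EEG responses during continuous rating

When healthy adults continuously rate a tone whose loudness cycles at 0.1 Hz, the task adds weak EEG phase locking at 0.2 and 0.3 Hz, with little change at the fundamental. Average power at these harmonics also rises, though not consistently across people at central electrodes. Summing harmonics, as is usual in frequency tagging, could therefore overstate the slow response.

During rating, each rise in loudness brings a frontal transient lasting about 0.5 to 2 seconds, whose repetition could contaminate the fundamental. With transients filtered out, the rating-related harmonics remain, but the tone gives no consistent fundamental, rated or not. Painful heat gives a strong fundamental either way, and rating only slightly raises phase locking at its harmonics.

The harmonics might reflect a separate task process, or remnants of real auditory transients enlarged by attention. Neither explanation has been shown.

Record identical stimuli with and without rating. A workable design uses 15 trials of 30 seconds per condition, a 0.02 Hz high-pass filter and an average reference.

Remove transients in every condition. Smooth each trial, s0, with a 0.5-second moving mean to get s1. Pass s1 through a 2-second median filter and then a Gaussian filter (1-second full width at half maximum) to get s2. Analyze s0 − s1 + s2.

Scoring the fundamental, f0, alone is workable, though not proven better than summing. Fourier transform each 30-second trial and average log power across trials to get L. At Cz and its neighbors, calculate L(f0) − [L(f0 − Δ) + L(f0 + Δ)]/2, where Δ is 1/30 Hz, and test this against zero across participants. Calculate each participant's phase locking from the trial phases φ as |mean(exp(iφ))|, and test the group mean against 1,000 phase randomizations.

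Compare rated and unrated runs at each frequency, before and after filtering:

- If harmonics require rating, report them separately.
- If they persist unrated, first try estimating them there.
- If filtering removes them, measure transients separately.
- If rating changes f0, score unrated runs.
- If f0 is at chance, report no reliable slow response.

Whether rating adds harmonics at other rates, with other sounds or with visual stimuli is not established. Summing remains reasonable when there is no concurrent task and you want the whole periodic response, transients included. If you want the slow response and cannot record unrated runs, score the filtered fundamental alone and state that rating was not controlled for.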